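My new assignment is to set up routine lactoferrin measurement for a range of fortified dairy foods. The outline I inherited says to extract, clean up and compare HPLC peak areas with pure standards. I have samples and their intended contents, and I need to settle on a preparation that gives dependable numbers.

Pure standards won't expose extraction or heparin losses, so every product gets a spike check: 100 × (spiked − unspiked) / added. Ordinary pH 8 phosphate often succeeds, but hydrolysed formula gives unexplained disagreement between labs.

My fallback below 90% is phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, at pH 6.0. The additives work best together, and less well as pH climbs. Contents below 100 mg/100 g may need two or three extractions. With just one lab's evidence behind that fallback, I must confirm its recovery myself.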